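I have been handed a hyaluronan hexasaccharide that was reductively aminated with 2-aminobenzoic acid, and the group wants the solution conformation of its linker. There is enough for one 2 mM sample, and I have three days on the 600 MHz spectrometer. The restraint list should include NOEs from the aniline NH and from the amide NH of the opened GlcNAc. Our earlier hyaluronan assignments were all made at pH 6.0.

At pH 6 I risk losing the aniline NH to acid-catalyzed exchange. Generic rates suggest pH 7.5 to 8, but the aniline probably still exchanges quickly there, and this amide tolerates more base than predicted. My leading candidate is pH 9.4. That value rests on one compound, so I will record 1D spectra in 95% H2O from pH 6 to 10 at my NOESY temperature, stepping finely above 8.5. I will run the NOESY where the weaker NH looks best. Only if proton and carbon shifts there match those at pH 6 will I apply the structure near neutrality.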